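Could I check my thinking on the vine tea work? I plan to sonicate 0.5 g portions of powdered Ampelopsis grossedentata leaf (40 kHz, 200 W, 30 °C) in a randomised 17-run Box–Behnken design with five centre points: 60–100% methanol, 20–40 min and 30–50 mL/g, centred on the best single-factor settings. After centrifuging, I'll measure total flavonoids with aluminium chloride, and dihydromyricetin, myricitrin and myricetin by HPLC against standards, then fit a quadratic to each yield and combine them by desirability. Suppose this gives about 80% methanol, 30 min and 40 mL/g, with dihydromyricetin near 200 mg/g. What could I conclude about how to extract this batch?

The solvent and bath could do more than extract. Dihydromyricetin can oxidise, and even slight conversion to myricetin would inflate that minor component. However, this is mainly a problem with heat or alkali, so it should be small over 40 minutes in aqueous methanol held at 30 °C. Centrifuging could remove dihydromyricetin that had crystallised, as it does from cold water, but 200 mg/g at 40 mL/g is only 5 mg/mL, which 80% methanol should hold comfortably.

Aluminium chloride gives different spectra with dihydroflavonols and flavonols, so your total is an index in standard equivalents and needn't match the HPLC sum. The three individual yields are unaffected.

A quadratic could also misdescribe the surface, but your optimum sits at the centre point, which you will have measured five times. Any gap between predicted and actual yield there will be directly visible, and modest misfit near a plateau would cost little.

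You could conclude that about 80% methanol, 30 minutes and 40 mL/g is a sound, near-optimal compromise for this batch, within your ranges and at your sonication settings. Repeating it should give about 200 mg/g dihydromyricetin, which is the yield of one extraction and may be somewhat below the leaf's total content.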